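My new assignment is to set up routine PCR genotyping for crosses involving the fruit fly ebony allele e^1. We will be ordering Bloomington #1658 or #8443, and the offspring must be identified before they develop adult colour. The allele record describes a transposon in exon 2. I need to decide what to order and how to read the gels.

Most people would flank the transposon with primers and wait for a bigger band, or none. With these two stocks, though, the band comes out at about the wild-type size, and I would be writing "normal" beside mutants. Other labs' experience is mixed, so my own gel has to decide.

That gel needs dark e^1 adults, wild type, heterozygotes of known parentage and a tube without template. If the last one amplifies, I'll fix the contamination and rerun it.

Three different patterns would let me proceed. A missing mutant band would send me to another locus to test the DNA, and then to long-range PCR or a transposon primer. A mutant or heterozygote that looks normal would rule the assay out.

My fallback is e^11, Bloomington #497, because its deletion leaves a product some 500 bp shorter. I'd still need to see both bands from a single heterozygote with our extraction. If the project requires e^1, I'll try shifted primers against the same controls. I'll schedule the control gel ahead of any experimental cross.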